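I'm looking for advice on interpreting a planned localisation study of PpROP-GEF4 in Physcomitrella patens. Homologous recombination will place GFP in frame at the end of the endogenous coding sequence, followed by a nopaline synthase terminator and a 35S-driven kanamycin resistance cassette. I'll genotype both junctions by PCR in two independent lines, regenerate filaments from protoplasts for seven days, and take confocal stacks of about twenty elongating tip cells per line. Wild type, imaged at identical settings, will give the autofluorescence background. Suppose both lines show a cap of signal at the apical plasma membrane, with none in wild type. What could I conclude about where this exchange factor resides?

My first question is what else could make a bright cap. Moss has strongly fluorescent chloroplasts and can show some wall fluorescence, but wild type at identical settings would reveal both. Free GFP released from the fusion would spread through the cytoplasm and nucleus. A cap confined to two correctly targeted lines therefore points to the tagged protein.

Next I wonder whether the insertion makes these cells unrepresentative. The native promoter remains, but the foreign terminator replaces the normal 3′ regulation, the nearby 35S promoter could raise transcription, and junction PCR does not exclude tandem copies. Abundance could certainly shift. To change my conclusion, though, that shift or the tag would have to create an apical location that the native protein lacks. Excess protein more usually saturates its binding sites and spreads out, while reduced expression just dims the signal. A serious disturbance of ROP activity should also give swollen, slow or stalled tips. These cells are elongating, and their shape and growth can be compared with the wild type already being imaged, so I think a fabricated cap is unlikely.

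I also consider resolution. Confocal imaging cannot cleanly separate the membrane from material within a few hundred nanometres beneath it. That limits claims about how the protein attaches, but a thin cap following the cell outline is good evidence of membrane association, and it fits an exchange factor whose ROP substrates are anchored there.

I would conclude that PpROP-GEF4, seen as a GFP fusion expressed from its own locus, concentrates at the apical plasma membrane of elongating tip cells in seven-day regenerated protonemata. That puts it in the right place to activate ROP during tip growth. It leaves room for a fainter cytoplasmic pool, and showing that the protein is active or required there would take functional experiments.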